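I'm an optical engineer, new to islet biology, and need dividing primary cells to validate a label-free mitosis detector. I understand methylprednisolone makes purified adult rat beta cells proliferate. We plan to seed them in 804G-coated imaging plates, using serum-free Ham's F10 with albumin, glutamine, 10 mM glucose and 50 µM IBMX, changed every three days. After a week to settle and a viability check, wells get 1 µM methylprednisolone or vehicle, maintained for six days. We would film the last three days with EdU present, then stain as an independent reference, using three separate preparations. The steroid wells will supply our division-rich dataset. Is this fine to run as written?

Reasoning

What you need is cells that actually split on camera, so the steroid has to recruit them into the cycle and they then have to finish it. Glucocorticoids often inhibit growth, but a proliferative response in purified adult rat beta cells is credible. The 804G matrix, 10 mM glucose and low IBMX suit these cells, and albumin supports them without serum, so I would leave those alone.

The settling week gives me more pause. The response probably depends on the cells being metabolically activated by glucose, and a week in culture can change that state while leaving them perfectly alive. Your viability check would pass either way. I don't know that responsiveness fades, but the wait adds an assumption and buys little once the cells have attached.

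Then there is the reference. EdU records DNA synthesis, and a labeled cell may never divide. Worse, EdU incorporated over days can trigger a DNA damage response and stall cells before mitosis. You could get many positive nuclei in steroid wells, few in vehicle, and the same convincing contrast in all three preparations, while the movies contain few divisions. Your detector would then appear to miss events that never happened. Even without toxicity, a three-day label cannot tell you when a mitosis occurred.

So I would not run it quite as written. I am sure about the mismatch between EdU and mitosis, and consider arrest a real risk of uncertain size. Film without EdU, using blinded manual annotation of one cell becoming two as your reference, confirmed by final nuclear and insulin staining, and keep a short EdU pulse for sister wells. Also start the steroid once the cells attach, a day or two after seeding, and count divisions in the first preparation before committing the other two. Expect only a minority of cells to divide, so image many fields.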